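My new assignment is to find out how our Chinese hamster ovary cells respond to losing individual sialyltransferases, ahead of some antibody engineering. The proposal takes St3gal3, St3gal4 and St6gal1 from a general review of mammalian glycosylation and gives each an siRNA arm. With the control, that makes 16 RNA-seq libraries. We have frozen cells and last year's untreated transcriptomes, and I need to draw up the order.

A review cannot tell me what these cells express. Even a widespread enzyme can be missing, as with NSD1 in HepG2, whose mRNA reaches only about 1% of TBP at best. St6gal1 is typically silent in CHO, so its arm could give me a list made entirely of artefacts.

I will compare all three with Tbp in our transcriptomes, flagging anything under roughly 1 part per million. Then I will test our stock's RNA and protein beside positive controls. Only detectable targets get libraries, and spare ones go to independent siRNAs.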